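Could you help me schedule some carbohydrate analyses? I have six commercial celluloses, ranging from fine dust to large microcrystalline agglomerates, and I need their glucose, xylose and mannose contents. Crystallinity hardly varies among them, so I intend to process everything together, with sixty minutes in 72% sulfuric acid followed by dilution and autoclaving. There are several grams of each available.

Set aside a full day. Your agglomerates may need longer in acid despite their similar crystallinity, and stopping early would undercount glucan and overstate hemicellulose's proportion.

Ball-mill and dry those grades, then give them four hours of room-temperature swelling before dilution. For resistant material, this should release appreciably more glucose while sparing xylose and mannose. It is not broadly validated, so keep sixty-minute tubes and a readily hydrolysed powder alongside. Judge success by polymer recovered per weighed dry mass, and state any shortfall, since several percent can elude even this treatment.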